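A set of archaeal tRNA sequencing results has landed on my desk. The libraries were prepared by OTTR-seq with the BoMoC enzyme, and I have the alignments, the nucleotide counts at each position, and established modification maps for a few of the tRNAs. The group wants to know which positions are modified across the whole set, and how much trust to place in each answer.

A quick list of everything over 5% would label many ordinary Gs and Cs as modified. They misread more often than A and U, frequently beyond that level, and they make up most of a GC-rich tRNA. Statistics won't rescue me: background differs from site to site, so with enough reads the noisy ones beat even a baseline for their own base. Replicates would repeat the same bias.

The decision that matters, then, is to use two rate cutoffs. **I'll reserve high confidence for G/C above 10% and A/U above 5%, always with adjusted p < 0.05.**

To get there, I'll split off precursor reads and divide non-reference counts k by depth n along the mature tRNAs. For each of the four bases, the 75th percentile of its rates becomes the baseline t. Each site gets p = BetaCDF(t; k + 1, n − k + 1), corrected by Benjamini–Hochberg. Then I'll apply my cutoffs. Significant sites that fall short go on a separate moderate-confidence sheet, because weak or partial modifications will be mixed in with the false positives.

Next I'll use the established maps to learn which shadows recur around strong modifications and in short repeats, and strip those out. I mustn't delete neighbors automatically, as m¹I57 and m¹A58 may both be genuine.

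These cutoffs are empirical and their error rate hasn't been independently measured. I'll draw log-scale plots per base, with known modifications apart from the rest, and move a cutoff up if much background clears it. A sprinkling of unfamiliar G/C calls just over the line would suggest noise, though some could be real. I should recover whichever of m²₂G26, m¹G37 and m¹I57 this organism is known to have. For close calls, I'll compare the substitution mix with the known modification in a related species.

My write-up will say only "modified G" at positions 6 and 26, and explain that pseudouridine, dihydrouridine and ribose methylations mostly escape detection.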